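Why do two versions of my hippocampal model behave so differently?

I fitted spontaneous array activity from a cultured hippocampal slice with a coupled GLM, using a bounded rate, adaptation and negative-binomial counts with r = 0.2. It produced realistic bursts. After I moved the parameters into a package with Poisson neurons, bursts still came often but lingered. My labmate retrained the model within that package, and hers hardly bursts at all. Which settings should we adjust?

Restore the original count distribution before adjusting anything. Go back to your first parameters and replace each mean λ with gλ, taking g from Gamma(shape 0.2, scale 5). Every electrode needs its own new g in every bin. The package's Poisson draw will then be exactly negative binomial.

Your version probably lingers because you removed something that ends bursts. The excess variance, λ²/r, is tiny during quiet periods, so it has little influence on ignition. During a burst it is large, and its effect is lopsided: the rate bound blunts high counts, while successive zeros can make excitation collapse. Poisson firing is steadier, so the burst survives longer, even with adaptation.

Your labmate made a different change. Retraining under Poisson altered the couplings, which apparently no longer sustain the high state, so bursts became scarce.

This explanation has only qualitative support, from cortical culture. Test it on your slice model by switching g on and off in free runs and comparing burst lengths and intervals with the recording. Next-bin accuracy will not settle it.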